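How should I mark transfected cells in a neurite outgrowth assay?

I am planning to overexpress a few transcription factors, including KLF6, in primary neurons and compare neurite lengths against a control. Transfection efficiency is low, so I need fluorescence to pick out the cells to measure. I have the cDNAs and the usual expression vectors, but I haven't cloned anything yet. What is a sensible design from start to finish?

Neurons that take up one plasmid from a mixture usually take up the other as well, so a marker can identify your cells without being attached to your gene. This matters for KLF6, because expressing it as KLF6-2A-mCherry can remove well over half of its growth effect. The related VP16-KLF7 functions in that arrangement, so success with one family member is no guarantee for another.

1. Make a CMV construct containing wildtype KLF6 that ends at its own stop codon, with no tag or VP16 domain. This is the most important choice.
2. Make a control with something inert, such as EBFP, in that backbone.
3. Combine one part EGFP plasmid with four parts test or control plasmid, keeping total DNA equal. Typically fewer than one green cell in ten lacks the test gene, which dilutes the effect only slightly.
4. If you use rat cortex, include neurons from around postnatal day 7. Younger cells grow more at baseline, and the benefit may be hard to detect.
5. Immunostain to verify raised KLF6 in green neurons, and change the ratio if overlap is poor.
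6. Fix after two to three days and trace βIII-tubulin in at least 200 green neurons per condition. Run statistics on culture means from at least three litters.

Should you later need a linked marker, run it beside the untagged gene and compute (linked − control)/(untagged − control) from mean lengths. Switch only if the answer is near one. Fluorescence and a band of the expected size cannot demonstrate full activity, and any negative from a tagged factor deserves an untagged repeat.

The KLF6 warning rests on limited evidence, its mechanism is unknown, and it does not tell us how IRES or reporter-first vectors behave. Plenty of proteins tolerate 2A, so keep any construct whose function you have already validated.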